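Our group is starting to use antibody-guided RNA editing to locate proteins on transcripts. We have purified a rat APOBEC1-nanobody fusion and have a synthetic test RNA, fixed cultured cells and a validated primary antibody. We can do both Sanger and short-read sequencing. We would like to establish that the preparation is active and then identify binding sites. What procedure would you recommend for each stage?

Run every editing reaction at about 20 mM NaCl and 37 °C, and use ice-cold PBS whenever you want the enzyme paused. Even in favorable conditions, expect only about a quarter of the RNA to be edited at good sites overnight. At 75 mM NaCl or 25 °C, you may see nothing by Sanger sequencing, so a standard physiological buffer can make sound protein seem useless.

1. Make a reaction containing 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor, 1.2 µM fusion and 0.1 µM RNA of roughly 300 nucleotides.
2. Add up the incoming salt before supplying any more. Each component contributes its stock salt concentration × volume added / total volume. If the protein takes you well past 20 mM, concentrate it and add less.
3. Set up 20, 50, 75 and 150 mM NaCl versions, plus a control with no enzyme. Hold them at 37 °C for 16 hours.
4. Perform RT-PCR and divide the sense-strand T peak height by the sum of the C and T heights. Unpaired cytosines after A or U are the best places to look, and noise hides anything under about 5–10%. If traces are blank, examine salt and temperature before protein or primers.
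5. For mapping, apply the fusion to antibody-stained cells on ice in PBS, and wash under the same conditions. Test doses around 1 µg/mL, as overshooting and undershooting both reduce specificity.
6. Reverse the inhibition with two cold low-salt rinses, followed by overnight incubation in that buffer at 37 °C.
7. Sequence the RNA. Because background is high, require clusters in three replicates and remove those in buffer-only controls. Check enrichment of known motifs or sites against a no-primary control.

The exact salt threshold is unknown, and results differ between labs. Let step 3 establish your construct's limit, and do not assume it extends to other deaminases.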